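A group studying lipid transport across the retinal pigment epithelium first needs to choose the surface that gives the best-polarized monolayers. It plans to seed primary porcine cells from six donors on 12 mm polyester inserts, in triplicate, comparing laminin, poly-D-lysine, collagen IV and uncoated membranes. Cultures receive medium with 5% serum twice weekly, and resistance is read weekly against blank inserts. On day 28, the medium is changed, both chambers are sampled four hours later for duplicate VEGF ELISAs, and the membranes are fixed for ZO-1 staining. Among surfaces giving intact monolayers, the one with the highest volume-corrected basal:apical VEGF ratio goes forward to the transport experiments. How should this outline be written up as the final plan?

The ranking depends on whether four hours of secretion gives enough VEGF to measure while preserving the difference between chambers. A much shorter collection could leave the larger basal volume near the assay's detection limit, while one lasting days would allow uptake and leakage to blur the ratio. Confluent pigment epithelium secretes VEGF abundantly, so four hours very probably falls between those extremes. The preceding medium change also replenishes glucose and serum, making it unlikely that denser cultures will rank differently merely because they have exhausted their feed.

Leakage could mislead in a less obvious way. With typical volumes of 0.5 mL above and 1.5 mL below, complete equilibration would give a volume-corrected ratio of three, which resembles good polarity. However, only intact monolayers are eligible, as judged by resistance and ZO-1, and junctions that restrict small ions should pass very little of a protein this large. The opposite error also needs considering: could a well-polarized monolayer give a poor ratio? Only basal VEGF has to cross the coating, so the surfaces might alter the score without altering polarity. Reasoning raises that possibility but cannot establish it. It has taken experiments, so far limited, to find that short collections on coatings can show equal or even higher apical VEGF while membrane proteins are correctly sorted. The cause is unsettled, and the risk is that uncoated inserts win undeservedly. Neither resistance nor ZO-1 would expose this, whereas staining a polarized membrane protein would.

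The write-up should therefore retain the culture design and replace the selection rule. Section a piece of every day-28 membrane, stain for bestrophin-1, and calculate basolateral over apical signal, each normalized to its area. Among surfaces giving intact monolayers, the highest mean across donors goes forward, with resistance and morphology deciding any near tie. The VEGF ratio becomes a secondary observation.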